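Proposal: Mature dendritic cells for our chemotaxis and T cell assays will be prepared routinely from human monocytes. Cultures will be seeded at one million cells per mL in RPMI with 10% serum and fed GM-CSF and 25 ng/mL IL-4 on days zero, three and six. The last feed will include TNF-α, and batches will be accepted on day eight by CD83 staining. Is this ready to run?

Review: The feeding recipe stays the same on day six, although the purpose of the culture changes. Ingredients retained by habit are easily regarded as life support, yet they are still instructions, and one that was essential early can contradict one given late.

That is true of IL-4 when TNF-α is the only maturation stimulus. Your cells would have about a third to a half of the CCR7 they could express, migrate less toward its ligands, and activate fewer T cells. The acceptance test could miss this, because IL-4 encourages a CD83-positive population that lacks both CCR7 and CD25. You would approve incompletely matured batches and treat their performance as normal.

I would approve the plan once the day-six feed is replaced with an IL-4 washout. Merely omitting it from that feed leaves the earlier doses behind, and CCR7 suffers at concentrations as low as 1 ng/mL. Harvest the cells, including those in suspension, spin off the old medium, and wash two or three times with a full tube of cytokine-free RPMI. Return them to culture for 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no other cytokine. Then judge each batch on CCR7 and CD25 together with CD83.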